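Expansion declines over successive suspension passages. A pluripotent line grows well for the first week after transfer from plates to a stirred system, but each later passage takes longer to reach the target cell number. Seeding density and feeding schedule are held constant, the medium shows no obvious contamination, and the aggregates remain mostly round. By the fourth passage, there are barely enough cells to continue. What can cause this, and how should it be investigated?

A common cause is cumulative stress from aggregates growing too large. Beyond roughly 300 to 400 µm, their centers can become short of oxygen and nutrients, and they need harsher dissociation. Extending each passage to reach the target count compounds the damage. Passaging every three to four days, at about 200 to 250 µm, often breaks the cycle.

Poor recovery after dissociation is next, and calls for prompt reseeding and 10 µM Y-27632 for the first day. Cells grown in some media lyse when stirred in enzyme, yet viability looks acceptable because lysed cells go uncounted. Look for stringy debris, and compare the yield with that predicted by a well-mixed pre-harvest sample digested equally long without stirring. A large shortfall suggests shear, though it isn't proof, so test gentler dissociation or another medium, as shorter enzyme exposure alone may not help.

Feeding may also be inadequate. A pH below about 6.8, depleted glucose or lactate approaching 15 to 20 mM warrants more frequent exchanges. Gradual differentiation is also possible, even in round aggregates.

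The quickest way to separate these is to count daily through one passage, recording diameters and testing spent medium. Heavy losses at 24 hours implicate dissociation or aggregation, whereas a late plateau suggests size or feeding. Slow growth throughout calls for OCT4 and TRA-1-60 flow cytometry and a mycoplasma test, since infected medium can look clear. Small aggregates with persistent debris suggest excessive stirring.

With so few cells remaining, the best fallback is a fresh, karyotypically normal vial, seeded at about 500,000 cells/mL after recovery on plates. A parallel plate culture will show whether the decline is specific to suspension, though a medium that works on plates may still be unsuitable for stirred harvests.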